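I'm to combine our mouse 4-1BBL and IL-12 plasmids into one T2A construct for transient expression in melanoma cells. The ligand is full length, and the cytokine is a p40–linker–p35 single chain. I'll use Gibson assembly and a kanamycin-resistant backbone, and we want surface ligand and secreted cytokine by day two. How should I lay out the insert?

Balancing IL-12's subunits would normally be the headache, but the single chain fixes their ratio. What changes in this merger is that two independently targeted proteins become consecutive products of one ribosome. An exported protein going first can then spoil display of a type II protein going second. It may be that early commitment to export upsets the later insertion, but that's conjecture.

If I led with IL-12 to keep 4-1BBL's outer tip untouched, I could lose nearly all surface ligand, see ample cytokine, and hand over the plasmid as a success.

The membrane protein goes in front, then, remnant notwithstanding. My first fragment will carry the Kozak sequence and 4-1BBL, relying on its native anchor and dropping its stop. T2A follows. The last fragment is IL-12, with p40's signal peptide, none on p35, and a stop codon. At 48 hours I'll compare it with the two parent plasmids at equal total DNA, staining live cells for ligand as well as running the ELISA.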